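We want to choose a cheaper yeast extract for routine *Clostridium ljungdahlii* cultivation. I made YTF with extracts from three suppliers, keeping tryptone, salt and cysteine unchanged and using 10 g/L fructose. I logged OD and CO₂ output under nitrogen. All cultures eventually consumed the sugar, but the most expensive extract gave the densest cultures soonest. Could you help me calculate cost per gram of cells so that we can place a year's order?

Your ranking may mostly reflect how much iron each extract happens to contain. YTF leaves this acetogen short of iron even at 5 g/L fructose, where batches take about twice as long as necessary and yield markedly fewer cells. Complete sugar use hides the problem.

Look in your logs for a CO₂ rate that stalls before the fructose is finished. That calls for a nutrient test even if the broth was acidifying.

Demand is roughly 5 µmol iron per gram of fructose, so your medium needs around 50 µM in total, of which the ingredients might supply a tenth. This estimate is thinly supported, so measure it for each extract.

1. Add 0, 5, 10 and 20 µM iron(II), inoculating everything from the same culture.
2. Fit cumulative CO₂ per litre at the stall as a + b × added iron, leaving out cultures that never stall.
3. Calculate the supplement as (expected total CO₂ − a)/b. Two CO₂ per fructose gives about 111 mmol/L here.
4. Check that this dose keeps the rate climbing until sugar exhaustion.

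Only then divide medium cost per litre by dry cell mass per litre. The cheapest extract may do perfectly well.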